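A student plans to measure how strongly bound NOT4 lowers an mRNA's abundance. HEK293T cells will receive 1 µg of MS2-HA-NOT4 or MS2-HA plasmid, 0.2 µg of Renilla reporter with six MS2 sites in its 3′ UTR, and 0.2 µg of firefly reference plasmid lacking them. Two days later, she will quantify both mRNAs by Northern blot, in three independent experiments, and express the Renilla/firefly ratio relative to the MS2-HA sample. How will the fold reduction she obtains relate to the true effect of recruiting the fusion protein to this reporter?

The measurement is a ratio of ratios. Firefly corrects for transfection, RNA recovery and loading, while the MS2-HA sample accounts for the hairpins and for coat protein bound to them. What remains is any effect of the NOT4 fusion that falls preferentially on Renilla.

One possible contributor is untethered NOT4, which when overexpressed could bind RNA nonspecifically or disturb CCR4–NOT activity generally. However, firefly is in the same cells, so shared effects on transcription or decay divide out. To mimic a severalfold reduction, free NOT4 would have to discriminate severalfold between two luciferase transcripts. There is little reason to expect that, whereas six high-affinity MS2 sites strongly favour recruitment to one. A small residual difference is possible and would matter mainly if the measured effect were itself slight. A Renilla reporter lacking the sites would confirm this.

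Incomplete occupancy could instead shrink the effect, if much of the reporter were made in cells lacking the fusion. Co-transfected plasmids largely enter the same cells, however, and the effector plasmid is in fivefold excess by mass, with two days for expression. Provided that the fusion is expressed normally, this dilution should be modest.

The fold reduction should therefore be a fair estimate of the true effect of recruiting the fusion to this reporter, within Northern quantification error. A normalised ratio of 0.25, for example, would mean about fourfold less steady-state mRNA as a result of tethering. The experiment can proceed as planned.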